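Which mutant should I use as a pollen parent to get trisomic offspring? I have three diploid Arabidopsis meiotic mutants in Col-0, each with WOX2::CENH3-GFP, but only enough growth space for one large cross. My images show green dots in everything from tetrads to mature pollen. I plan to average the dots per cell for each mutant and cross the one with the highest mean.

That ranking could mostly reflect which buds you picked. Tetrads and young microspores usually show a single autofluorescent dot, also present in wild type, which lasts until the mid-uninucleate stage. Your reporter only becomes visible at the late uninucleate stage. Later, mitotic doublets inflate counts, and diffuse or condensed nuclei become unreadable.

Rescore using only late uninucleate spores, which are enlarged and vacuolate, with one decondensed nucleus and no doublets. Experience differs among labs, so first run bud series from normal reporter and nontransgenic plants at the same settings. Confirm that the false dot has gone where the real ones are clear.

Then count complete nuclear z-stacks, aiming for three sets of 100 or more spores per mutant and for a normal diploid control. Rank the mutants by their fraction of six-dot spores, since those can give trisomics. Counting errors at this stage run downward, so a sixth dot is credible. Tally spores with nine or ten separately, as they are probably unreduced and would give triploids. Finally, verify the offspring, because extra chromosomes may transmit poorly through pollen.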